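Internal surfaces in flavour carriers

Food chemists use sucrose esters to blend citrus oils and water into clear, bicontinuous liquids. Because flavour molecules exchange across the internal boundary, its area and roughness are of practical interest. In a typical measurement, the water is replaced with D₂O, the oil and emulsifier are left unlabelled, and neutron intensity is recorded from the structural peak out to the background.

Sugar headgroups can add high-q intensity, making the usual fit, I = Kq⁻⁴exp(−q²t²), underestimate roughness t and overestimate area S/V. Evidence for this bias is indirect, so test each sample. Subtract an independently constrained background and look for a plateau in q⁴exp(q²t²)I. Compare the fitted area with 14φ(1−φ)/d, where d is the Teubner–Strey period from the peak and φ is oil's fraction of the oil-plus-water volume. A clear excess suggests inflation. If a plateau exists, call both values apparent. Otherwise, withhold them and report d.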